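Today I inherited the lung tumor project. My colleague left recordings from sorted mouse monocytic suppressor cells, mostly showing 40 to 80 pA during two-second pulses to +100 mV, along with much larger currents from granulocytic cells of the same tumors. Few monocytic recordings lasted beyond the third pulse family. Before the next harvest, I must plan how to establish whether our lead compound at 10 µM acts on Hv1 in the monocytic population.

Those pulses may be shortening the recordings, though nobody has quantified that. Tails will not rescue me either, because at this size a little leak makes a true proton current look unselective. I will impose no reversal requirement.

My stimulus will be a two-second ramp, −60 to +150 mV, delivered from −80 mV every 12 seconds, with internal pH 6.2 and external 7.4. Sweep by sweep, I will extrapolate the straight, subthreshold portion from −60 to −30 mV and subtract it. Two or three steady readings near +145 mV make one measurement.

Identity then rests on two findings together. Baths at pH 6.4, 6.2 and 5.7 must push activation positive and reduce current, with recovery afterward. ClGBI at 200 µM should remove around three quarters, and I will save it for the end because it lingers.

Between those tests, I will measure the fraction remaining in our compound at pH 7.4 against equally timed vehicle. Granulocytic steps and tails can check for changed gating or internal pH, though only as indirect support.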